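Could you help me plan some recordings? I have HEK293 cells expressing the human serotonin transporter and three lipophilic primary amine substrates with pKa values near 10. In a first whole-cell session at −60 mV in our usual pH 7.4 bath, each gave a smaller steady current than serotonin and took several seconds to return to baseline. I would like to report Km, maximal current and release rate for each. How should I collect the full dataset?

Lipophilic amines cross the membrane as neutral bases. They inhibit the transporter from inside, then leak out during washout and reactivate it, which could explain both your small currents and your long tails.

1. Collect everything, including serotonin references, at external pH 5.5. This cuts the neutral fraction about 80-fold. Use a bath of (mM) 140 NaCl, 3 KCl, 2.5 CaCl₂, 2 MgCl₂, 20 glucose and 10 MES. Keep the pipette at pH 7.2, with 133 potassium gluconate, 5.9 NaCl, 1 CaCl₂, 0.7 MgCl₂, 10 EGTA and 10 HEPES.

2. Confirm that serotonin's Km shifts only modestly, staying near 1 µM.

3. Apply each concentration for 5 seconds at −60 mV, normalize to 10 µM serotonin in that cell, and fit I = Imax·C/(Km + C). A remaining downturn suggests continued accumulation.

4. Measure decay in blocker, because even at pH 5.5 enough amine can leak back to prolong a buffer washout. Apply five to ten times Km, then switch directly into 100 µM cocaine at pH 5.5, exchanging within 100 ms. Cocaine captures returning transporters before substrate rebinds. Treat serotonin identically and fit single exponentials.

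5. Compare the rates. Expect about 3 s⁻¹ for serotonin, set by the potassium-dependent return step. Your compounds' entire lag may vanish, which would indicate rebinding and leave their off-rates unresolved. Only persistent slowness supports slow release or a slow conformational step.

6. Repeat with tenfold more substrate. Modest further slowing probably reflects residual permeation.

Report the ionic conditions with each rate. Tight binding cannot validate a slow washout, and neither can slow peak recovery with high internal sodium and no potassium, which measures dissociation in exchange mode.

This approach rests on few compounds and results elsewhere are mixed, so check it by comparing buffer and cocaine washouts in your own cells.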